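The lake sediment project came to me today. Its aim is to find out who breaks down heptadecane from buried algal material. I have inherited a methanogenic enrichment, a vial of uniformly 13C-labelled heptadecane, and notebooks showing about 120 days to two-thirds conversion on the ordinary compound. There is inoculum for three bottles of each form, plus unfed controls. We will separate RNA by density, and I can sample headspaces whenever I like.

My first thought was to put one extraction day in the diary, since 13C normally changes reaction rates by only a few percent. But those notebooks say nothing about growth on almost pure 13C. With hexadecane, methanogenic cultures can need around half as long again. Evidence is sparse and I cannot assume the same factor for heptadecane, but it is similar enough to worry me. I might end up comparing RNA from a community just starting with RNA from one well advanced.

I will therefore plot both treatments weekly and extract each at two-thirds conversion. Heptadecane gives 13 moles of methane per mole, so my trigger is about 8.7 moles per mole added, after subtracting the unfed controls. I am reserving 240 days.

If regular sampling falls through, the ordinary bottles come out on days 108, 120 and 138, and the labelled ones, later and further apart, on days 126, 168 and 204. I would read methane before extracting, then judge heavy-fraction enrichment against whichever control had progressed equally far.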